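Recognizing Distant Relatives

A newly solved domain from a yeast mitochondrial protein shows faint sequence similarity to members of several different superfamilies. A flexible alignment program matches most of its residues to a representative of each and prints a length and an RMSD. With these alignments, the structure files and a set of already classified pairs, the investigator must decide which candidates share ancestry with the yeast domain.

Short stretches of backbone look alike even in unrelated proteins. Fitting them separately therefore lowers RMSD for false candidates as well as true ones, and rationing the bends does not prevent this. To expose differences in overall arrangement, preserve the program's N residue pairings but abandon its fragment movements. Superimpose the original Cα coordinates once, rigidly, using every pairing. With the resulting RMSD, a low value of RMSD − mN favors homology, where m and the boundary are calibrated on classified pairs. Hinged relatives and unrelated proteins of the same fold still require individual judgment.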